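A brain imager would naturally assume that a higher ALPS index, an MRI measure of left–right water movement, means more movement alongside blood vessels. But nerve fibres crossing in that direction raise it too, so a difference in wiring can pass for a difference in fluid transport.

A food scientist might likewise take a softer protein gel to have a weaker network. Yet heat enlarges trapped bubbles, and the resulting voids probably soften gels whose networks are sound. Each measurement has two contributors and is interpreted as though it had one.

**Exercise**

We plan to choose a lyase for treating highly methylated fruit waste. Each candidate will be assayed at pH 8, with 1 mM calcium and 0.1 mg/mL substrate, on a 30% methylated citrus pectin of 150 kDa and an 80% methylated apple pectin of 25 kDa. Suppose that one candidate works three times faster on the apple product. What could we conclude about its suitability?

**Solution**

The two test materials differ in several respects at once. When an incidental trait contributes to a score, whichever sample it favours seems to excel in the trait being studied. Here rate is the score, methylation is the intended subject, and chain length corresponds to the crossing fibres or the voids.

The analogies cannot supply the direction, but many lyases are faster on shorter pectins. The apple product may therefore win through its size, and we could choose an enzyme that disappoints on intact waste. Unlike a patch of an image, length cannot be masked out, so we need other substrates.

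We can conclude only that this product is cleaved faster under these conditions. Size can predict rate more strongly than methylation does, although the link is correlational and varies between enzymes. Verify sizes by size-exclusion chromatography and methylation by the methanol released on saponification. Then select three similarly long pectins, near 0, 55 and 80% methylation.

Concentration matters separately. Methylation can move Km tenfold while changing Vmax much less, so an advantage at 0.1 mg/mL may disappear or reverse in thick waste. Measure rates from 0.01 to 2 mg/mL, compare Km and Vmax/Km, and confirm the choice at the waste's own pectin concentration.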